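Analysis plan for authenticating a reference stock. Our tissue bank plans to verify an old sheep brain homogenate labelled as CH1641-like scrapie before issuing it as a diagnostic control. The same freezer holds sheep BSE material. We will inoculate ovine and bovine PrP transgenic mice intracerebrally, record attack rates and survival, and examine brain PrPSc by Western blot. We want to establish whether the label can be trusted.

Fragment size cannot authenticate this stock. With goat isolates, scrapie often produces 19K in VRQ and bovine PrP mice, and experimental BSE produces 21K in some tgShpIX ARQ mice. Relative transmission separates goat BSE even from CH1641-like scrapie, so we will start there.

Because its reliability for sheep BSE is unsettled, we will first score our existing sheep references, moving each mean survival by its standard error. BSE must keep a wide VRQ shortfall that no scrapie comes near.

ARQ, VRQ and bovine PrP mice will then receive one homogenate. Efficiency will equal the positive fraction times 1.00, 0.83, 0.67, 0.50, 0.33 or 0.17, for mean survivals of under 200, 200–299, 300–399, 400–499, 500–599 or at least 600 days respectively. A VRQ value about 0.5 or more under both others will flag BSE.

Each positive brain will be blotted separately. In bovine PrP mice, mostly diglycosylated PrPSc supports BSE, while much less glycosylated 19K supports scrapie. We will issue the stock only if transmission and blots both fit its label, and withhold it otherwise.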